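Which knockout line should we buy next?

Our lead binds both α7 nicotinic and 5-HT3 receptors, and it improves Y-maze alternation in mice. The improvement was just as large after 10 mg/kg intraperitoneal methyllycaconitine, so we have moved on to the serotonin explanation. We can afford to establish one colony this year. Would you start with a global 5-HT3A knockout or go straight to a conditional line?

Hold the order until you have retested α7 with a blocker chosen by measured brain occupancy. Your methyllycaconitine dose may cover only about a sixth of brain α7 receptors, leaving plenty for your lead, so the unchanged alternation is inconclusive. NS-6740 at 10 mg/kg subcutaneously can cover roughly 98%. Findings vary among labs, so confirm coverage by ex vivo radioligand binding on your schedule. Include a blocker-only group, and check whether your exposure also inhibits 5-HT3A, as micromolar NS-6740 does. If selective blockade removes the improvement, buy the α7 knockout.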